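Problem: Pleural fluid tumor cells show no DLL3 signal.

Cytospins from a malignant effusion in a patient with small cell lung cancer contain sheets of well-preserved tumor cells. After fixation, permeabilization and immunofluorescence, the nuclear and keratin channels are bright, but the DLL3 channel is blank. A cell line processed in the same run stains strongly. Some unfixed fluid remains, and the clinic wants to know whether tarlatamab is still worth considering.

The common first move is to repeat the stain with more antibody and more slides. Neither helps if the epitope is missing, so look up where your antibody binds. If it recognizes the cytoplasmic tail, altered splicing could abolish staining while leaving the extracellular site that tarlatamab uses. The cell line makes its own form of DLL3 and would stain regardless.

For a tail antibody, issue the result as "cytoplasmic epitope not detected; tarlatamab binding undetermined." Split the remaining pretreatment cells. Stain one portion, unpermeabilized, with an extracellular-domain antibody validated for your preparation. Extract RNA from the other, then amplify and sequence the tail-encoding region in parallel with the positive line. Measuring total DLL3 RNA will not identify the isoform.

Surface signal together with an altered tail points to a false negative. If both domains are undetectable and transcript is scarce, expression is probably low in this effusion, although other sites may differ.

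The splicing explanation rests on slender evidence from blood, and these checks are not clinically validated. Do not rule out treatment from the blank slide alone.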